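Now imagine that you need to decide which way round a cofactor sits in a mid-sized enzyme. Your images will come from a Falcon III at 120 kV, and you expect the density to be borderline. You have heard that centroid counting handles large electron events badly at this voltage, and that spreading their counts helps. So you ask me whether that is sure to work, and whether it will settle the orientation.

Events covering five or more pixels do lose fine detail when reduced to centroids, and on your camera at your voltage, spreading them is an established improvement. Find the events in your raw frames, put 1/N in each pixel of every large N-pixel event, and leave the others at their centroids. With old alignments, expect a tenth of an ångström or less. Starting again from motion correction can bring about half an ångström, though that cannot guarantee a readable cofactor. So recount, reprocess fully, and judge the orientation from that map.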